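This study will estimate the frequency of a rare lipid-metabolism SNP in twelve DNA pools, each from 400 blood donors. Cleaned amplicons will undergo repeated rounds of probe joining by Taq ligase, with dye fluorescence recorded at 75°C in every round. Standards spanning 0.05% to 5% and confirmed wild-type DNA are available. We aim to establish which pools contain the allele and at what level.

Before analysing pools, we will fix the read hold at the shortest reliable duration. Although hot enough to melt probes, this step apparently permits spurious ligation, and ten more seconds may worsen limits about threefold without affecting efficiency. One probe per strand will melt at 65–67°C, against its partner's 69–70°C.

Because supporting evidence is limited, each candidate duration will receive standards, fitted as Ct = a + b × log10(frequency), and 25 wild-type samples with mean threshold cycle m and standard deviation s. We will minimise 10^((m − k × s − a)/b), taking k as 3 for detection and 10 for quantification.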